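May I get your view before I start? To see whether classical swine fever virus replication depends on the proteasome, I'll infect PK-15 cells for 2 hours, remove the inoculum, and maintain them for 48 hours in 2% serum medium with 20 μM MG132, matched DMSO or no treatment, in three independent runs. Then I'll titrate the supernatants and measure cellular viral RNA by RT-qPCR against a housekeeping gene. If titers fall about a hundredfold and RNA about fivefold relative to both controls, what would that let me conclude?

Your readouts both depend on the state of the cells after two days in MG132. A 20 μM dose is normally used for a few hours. Sustained for 48 hours, especially in 2% serum, it is likely to suppress translation and cause extensive apoptosis and detachment. Losing most cells and impairing the survivors could readily cost you a hundredfold in titer, and neither control accounts for that.

Housekeeping normalization won't rescue the comparison, because it describes only the remaining cells, whose reference transcript may also be changing. For illustration, twentyfold fewer cells each making fivefold less virus would give exactly your numbers. The gap between titer and RNA therefore wouldn't demonstrate an assembly or release defect either.

You could conclude only that this treatment lowers virus yield, with host toxicity the likeliest explanation, and proteasome dependence would remain unresolved. Before starting, titrate MG132 from roughly 0.03 to 1 μM on uninfected PK-15 cells for 48 hours in the same medium. Choose a dose that preserves cell number and viability while still accumulating ubiquitinated proteins, and measure viability in the infected cultures too. A titer drop under those conditions, ideally reproduced with an unrelated inhibitor such as epoxomicin, would support a proteasome requirement.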